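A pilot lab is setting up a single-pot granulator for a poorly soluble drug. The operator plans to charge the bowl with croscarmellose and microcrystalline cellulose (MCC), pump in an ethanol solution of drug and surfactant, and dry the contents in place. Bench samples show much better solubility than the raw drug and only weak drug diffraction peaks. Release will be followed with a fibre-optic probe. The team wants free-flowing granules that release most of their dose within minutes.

**1. Do the bench measurements establish that release will be fast?**

They do not. Even a highly soluble, largely amorphous drug can leave its granules slowly. Drying the solution with MCC can slow or speed release compared with dry blending, and neither measurement reveals the direction.

**2. How should the operator charge the bowl for a first batch?**

Only croscarmellose should go in, at about 2.5 parts per part of drug. Work in the drug and 0.25–0.75 parts surfactant dissolved in minimal ethanol. Dry at 40 °C, sieve to 0.3–0.85 mm, and then blend in enough dry MCC for flow. For ezetimibe, holding back the MCC can roughly double early release where extra surfactant does not help.

**3. What would justify adopting that order?**

The team needs its own comparison, because the recipe rests on one drug and laboratories disagree about MCC. Record triplicate probe curves for this batch, a dry blend, and an identical composition dried with MCC. Match the dose and granule sieve fraction, and choose by early release.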